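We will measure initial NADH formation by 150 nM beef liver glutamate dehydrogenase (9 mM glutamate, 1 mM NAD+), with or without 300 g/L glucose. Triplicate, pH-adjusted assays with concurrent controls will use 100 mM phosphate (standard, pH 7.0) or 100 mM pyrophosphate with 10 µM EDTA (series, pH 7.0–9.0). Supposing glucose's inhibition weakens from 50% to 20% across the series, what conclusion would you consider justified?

Pyrophosphate does more than buffer: it binds metals, raises ionic strength and may interact with the enzyme's nucleotide sites, so it could alter the response to glucose. However, the fall from 50% to 20% occurs entirely within the pyrophosphate series, with EDTA constant and a glucose-free control at each pH. A fixed buffer effect cannot create that trend. Pyrophosphate's charge does change with pH, but ionic strength is already high throughout, making this an unlikely source of so large a shift. The two pH 7.0 conditions show directly whether the buffer and EDTA substitution matters.

Glucose, for its part, can acidify alkaline buffer slightly and glycate amines. Adjusting the pH deals with the former, while the latter is far too slow during an initial-rate measurement to move relative activity by 30 percentage points.

The justified conclusion is that glucose inhibits less at higher pH under these conditions, with activity rising from 50% of control at pH 7.0 to 80% at pH 9.0. This applies to rates at 9 mM glutamate and 1 mM NAD+. It does not establish whether binding or turnover changes, or whether excluded volume is responsible.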